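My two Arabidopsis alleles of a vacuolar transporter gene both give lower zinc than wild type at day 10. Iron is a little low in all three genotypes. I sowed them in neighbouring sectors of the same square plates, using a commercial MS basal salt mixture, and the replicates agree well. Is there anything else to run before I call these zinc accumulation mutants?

Check whether the phenotype needs citrate. Although it is no part of standard MS, commercial mixtures can contain it, and it can both reduce iron and separate genotypes in zinc. Your alleles could share that sensitivity, which neighbouring sectors would not cancel.

Weigh out MS from its component salts and grow all three genotypes at 0, 50 and 100 µM citrate, beside your current mixture, matching pH and age. Test the genotype-by-citrate interaction, since this effect is not established across mutants. If the deficit requires citrate, name that condition in your claim.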